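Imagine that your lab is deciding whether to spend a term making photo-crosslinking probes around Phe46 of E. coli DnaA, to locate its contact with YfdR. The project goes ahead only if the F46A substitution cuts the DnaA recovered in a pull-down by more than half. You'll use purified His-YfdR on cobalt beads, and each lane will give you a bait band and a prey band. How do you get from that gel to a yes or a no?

Many of you will want to divide prey by bait. But in this system, wild-type DnaA increases the amount of bait you get back. F46A doesn't.

Watch what that can do, using numbers invented for the arithmetic. Suppose the prey above background is 2 pmol for wild type and 0.8 for the mutant. That's 40 percent, so the project is on. Now suppose the recovered bait is 3 pmol and 2 pmol, respectively. Your ratios are two-thirds and two-fifths, the mutant stands at 60 percent, and you've just cancelled the project because of a denominator.

Here's what you do. Give every binding reaction 10 pmol of His-YfdR and 20 pmol of one variant. Run companion tubes with the bait left out. Calibrate both proteins with standard curves, take away the DnaA in each companion tube, and compare what's left. Show the YfdR amounts alongside.

Which calculation lies nearer the true affinity difference? That's an open question, but your criterion concerns DnaA recovered. So make the probes if net F46A is below half of net wild type.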